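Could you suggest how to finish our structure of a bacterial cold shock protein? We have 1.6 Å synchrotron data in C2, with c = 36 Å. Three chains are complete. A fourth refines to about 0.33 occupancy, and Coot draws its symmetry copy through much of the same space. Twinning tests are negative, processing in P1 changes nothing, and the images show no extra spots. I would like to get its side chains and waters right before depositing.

Your map superimposes two orientations at every contour level, so separate them in a temporary supercell.

Check that tripling c accommodates one orientation, its mate and a gap, with the C2 operators still reproducing the ordered packing. Copy the three good chains by one and two old c translations, place the fourth once without clashes, and set all occupancies to 1.

Use REINDEX with (h, k, 3l). Above all, give every supercell reflection a free-R flag, measured or not, retaining your old assignments. REFMAC5 will then fill the missing map terms from the model, which pulls the densities apart.

Build at about 1.5σ. Each round, edit the fourth chain and one copy of each good chain, regenerate the duplicates, and refine with NCS restraints. The map is mostly model, so scrutinize rotamers and assign the repeating difference peaks by their contacts.

For deposition, return to the true cell, remove duplicates, give the fourth chain and its waters 0.33, and refine once against the original data. The method is little tested, so confirm R-free and difference density there.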